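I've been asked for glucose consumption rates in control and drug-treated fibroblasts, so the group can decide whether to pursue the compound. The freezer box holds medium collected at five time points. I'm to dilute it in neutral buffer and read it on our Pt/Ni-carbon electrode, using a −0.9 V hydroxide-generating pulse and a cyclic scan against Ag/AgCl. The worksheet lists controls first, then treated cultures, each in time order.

A consumption rate is a slope, so I need constant sensitivity. If the electrode fades with use, later samples will read low and I'll count that as glucose consumed. The treated cultures would also meet a more fouled surface than the controls.

What needs cleaning? My instinct with platinum is to oxidize it, but here it mostly provides hydroxide. NiOOH reacts with the glucose, and gluconate plausibly remains on the oxidized nickel. Even sitting at 0 to +0.2 V makes reuse poorer. I can't count on the −0.9 V pulse, since the fading happens anyway.

So I'll program 20 s at −0.9 V, the scan from 0 to +0.8 V and back, and then 60 s at −0.2 V before I exchange the liquid, all without stirring.

That hold has had little optimization. Before thawing anything, I'll cycle my top standard on separate electrodes with no hold and several near −0.2 V, and take the flattest raw-current trend. Once blanks and spiked medium check out, I'll measure in shuffled order and fit the rates.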